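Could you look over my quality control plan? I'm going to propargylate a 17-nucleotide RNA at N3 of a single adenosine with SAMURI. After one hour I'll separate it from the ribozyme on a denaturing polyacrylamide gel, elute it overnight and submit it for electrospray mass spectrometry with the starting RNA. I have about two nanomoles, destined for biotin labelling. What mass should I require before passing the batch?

Your measurement comes after a gel, which changes the target. This adduct adds 38 Da when fresh but 28 Da after gel purification, and it still clicks, so requiring +38 could fail good RNA. Ring opening by water followed by formyl loss is the likely explanation.

Measure a crude aliquot at one hour, then the purified RNA, comparing each with the starting material. In any nucleoside digest, search for m/z 296.13. Click a little of the +28 Da material with biotin azide and run it beside unclicked product. If the band shifts, pass the batch.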